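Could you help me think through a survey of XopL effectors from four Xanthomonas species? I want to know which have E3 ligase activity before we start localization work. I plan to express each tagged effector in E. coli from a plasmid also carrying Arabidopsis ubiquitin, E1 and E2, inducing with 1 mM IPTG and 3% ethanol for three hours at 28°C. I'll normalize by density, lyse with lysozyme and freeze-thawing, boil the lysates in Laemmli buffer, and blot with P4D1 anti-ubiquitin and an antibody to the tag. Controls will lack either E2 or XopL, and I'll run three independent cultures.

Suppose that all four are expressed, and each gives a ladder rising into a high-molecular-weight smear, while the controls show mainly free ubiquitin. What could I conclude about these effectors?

The first thing I would weigh is whether the bacteria could make the ladders themselves. Laboratory E. coli has no ubiquitin conjugation system of its own, so the chains must come from your introduced components. E1 and some E2s can make short conjugates unaided, but your control without XopL measures that, while the control without E2 excludes antibody cross-reaction with the effector. To mislead you, background would have to jump from mainly free ubiquitin to a full smear only when both proteins are present, which is what an E3 brings about.

Could the cells hide activity or run out of something? As rough estimates, ATP is at a few millimolar and continually regenerated, whereas E1 needs only micromolar to tens of micromolar. Induced ubiquitin might reach tens to hundreds of micromolar, and the enzymes around a micromolar or more, comparable to a purified reaction. Even one transfer per minute from 1 µM ligase would use 180 µM ubiquitin in three hours. Free ubiquitin could therefore become limiting, making fast and slow ligases look alike. That affects ranking but cannot create a positive, and any chain removal has evidently been outpaced.

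Conjugation could also continue during lysozyme treatment and thawing. However, lysis dilutes the components by roughly tens of fold or more, and any extra chains would still require E2 and XopL.

You could conclude that all four effectors have E3 ubiquitin ligase activity with this Arabidopsis E1 and E2 in the reconstituted system, and I would go ahead with localization. The smear could include free chains, self-modified XopL and modified bacterial proteins, with an upward ladder on the tag blot supporting autoubiquitination. It would not establish relative catalytic rates, linkage types or plant substrates.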